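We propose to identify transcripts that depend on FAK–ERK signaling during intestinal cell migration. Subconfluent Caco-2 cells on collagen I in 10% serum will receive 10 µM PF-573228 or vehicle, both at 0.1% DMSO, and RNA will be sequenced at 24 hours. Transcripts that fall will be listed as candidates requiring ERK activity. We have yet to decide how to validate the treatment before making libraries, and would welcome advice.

Solvent effects on transcription are the customary objection, but both arms contain the same DMSO, so that is covered. My concern is that the proposal intervenes at one point in a regulated network and labels its results by the assumed state of another. Networks with several inputs and internal brakes need not pass an inhibition down the line. Their output may hold steady, or even climb.

Here the intervention is at FAK, and the assumed state is low ERK activity. If ERK goes up, a transcript that falls could be one that ERK represses, and your list would assign it the opposite role.

That is a real prospect in these cultures. PF-573228 can lift Caco-2 phospho-ERK within an hour and hold it near twice control at 24 hours, despite lowering FAK phosphorylation and slowing migration. Whether this reflects weakened feedback or an off-target action is unsettled. Findings from other laboratories are mixed, with falls or no change in other lines, so establish the direction before paying for sequencing.

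Lyse sister dishes at one and 24 hours, each with its own vehicle control. Blot FAK-pY397, phospho-ERK and both total proteins, divide each treated phospho/total ratio by its vehicle ratio, and use two-sided tests. Accept the treatment if pY397 falls. If ERK rises, call the transcripts inhibitor-responsive, and add a dose series and FAK knockdown before attributing the rise to FAK.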